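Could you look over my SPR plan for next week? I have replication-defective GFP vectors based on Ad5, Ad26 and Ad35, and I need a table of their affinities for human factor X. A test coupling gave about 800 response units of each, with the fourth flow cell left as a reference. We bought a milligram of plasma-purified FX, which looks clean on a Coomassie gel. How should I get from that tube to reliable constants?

Most people would thaw the tube and dilute it, trusting a common stock to keep the comparison fair. But plasma FX can contain enough active factor Xa to disturb SPR on some adenovirus types while others behave normally. Your gel could miss it, and size exclusion separates it poorly.

1. Treat the FX for all three vectors with the covalent inhibitor GGACK, at 125 µM final, for 30 minutes on ice. This is the essential step.
2. Dialyze FX and vectors separately at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4.
3. Remeasure the FX, taking an A280 of 1.16 over 1 cm as 17 µM.
4. Using that buffer plus 0.1% BSA and 0.05% polysorbate 20, inject at least four concentrations bracketing each KD at 50 µL/min, duplicating one. Regenerate with 3 mM EDTA replacing the divalent cations.
5. Subtract reference and blank responses, and report KD = koff/kon only where a global 1:1 model fits.

The precaution rests on bench experience, and the error's size and direction are unknown. Comparing inhibited and mock-treated FX on fresh surfaces would show them for your vectors.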